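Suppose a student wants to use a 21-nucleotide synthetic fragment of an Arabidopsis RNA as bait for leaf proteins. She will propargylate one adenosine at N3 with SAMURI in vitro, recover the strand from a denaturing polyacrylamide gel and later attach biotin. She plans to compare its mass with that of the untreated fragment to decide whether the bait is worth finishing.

**Which masses should she expect?**
She should measure twice, expecting +38 Da directly after a one-hour reaction and +28 Da after the gel. That change is known in short, related SAMURI products, so she should check for it in her fragment.

**Why would accepting only +38 Da be a mistake?**
The lighter product still clicks, so she could discard usable bait. In a nucleoside digest, it appears at m/z 296.13.

**What should she do with +28 Da material?**
She should click a portion with biotin azide. If it shifts on a gel against unclicked product, she should finish the bait.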